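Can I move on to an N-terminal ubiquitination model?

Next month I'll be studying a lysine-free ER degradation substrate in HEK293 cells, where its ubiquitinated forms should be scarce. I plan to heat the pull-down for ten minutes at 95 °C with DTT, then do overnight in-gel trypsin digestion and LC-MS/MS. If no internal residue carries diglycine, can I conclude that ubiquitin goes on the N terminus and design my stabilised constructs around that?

Best answer: You could end up blaming the N terminus for ubiquitin that your preparation removed from a side chain. DTT cleaves cysteine thioesters, and serine esters lose ubiquitin during that heating step or overnight at pH 8 and 37 °C. Both linkages are identifiable from abundant E2 after boiling and in-gel digestion, but how much cellular ester survives has not been established.

1. Most importantly, denature your pull-down in SDS at room temperature with no thiols. Reduce with TCEP if you must. Avoid iodoacetamide, as its double adduct passes for diglycine.

2. Make thioester and ester controls from wild-type and C85S UbcH5c. Combine 0.5–10 μM E2, 0.028 μM E1 and 0.2 μM ubiquitin in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP. Give them 30 minutes at 37 °C, alongside tubes without ATP.

3. Blot boiled and unheated aliquots of the controls and substrate to reveal heat loss. Keep your main sample unheated either way.

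4. Digest the Coomassie-stained conjugate bands overnight using 10 ng/μL trypsin in 50 mM ammonium bicarbonate and 5% acetonitrile. Recover peptides with 50% acetonitrile and 5% formic acid.

5. Search for +114.0429 Da on cysteine, serine, threonine and lysine, plus the N terminus for your model. Include charges three and four. The wild-type control counts only if fragments put the mass on cysteine.

6. If the controls fail, sort out the preparation. If only the substrate fails, an ester remains possible. Try Arg-C Ultra with Lys-C for three hours at pH 5 and 37 °C, and see whether a site emerges.

7. If none does, turn to SILAC. Separately digest light high-molecular-weight and heavy unmodified bands, mix, and normalise light-to-heavy ratios across the protein. Scatter can exceed the depletion of an unmodified peptide, so mutate candidates and look for a recovering ratio. Don't reject a candidate because total ubiquitination persists, as other residues may compensate.

Call the linkage unresolved until fragments identify it, and design your constructs around the residues that the spectra or recovering ratios point to.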